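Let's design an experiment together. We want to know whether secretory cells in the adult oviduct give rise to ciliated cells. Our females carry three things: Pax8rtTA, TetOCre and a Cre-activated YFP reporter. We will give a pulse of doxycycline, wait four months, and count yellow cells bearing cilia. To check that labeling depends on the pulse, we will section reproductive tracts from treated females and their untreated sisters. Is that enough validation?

Yes, it is. You may remember that this driver also recombines in thymic epithelium with no drug at all, and that mice develop fatal thymic overgrowth when it activates the RB family inhibitor T121. With a cancer allele in the cross, we would be collecting thymi.

But look at what Cre switches on in our animals. It's just YFP. A yellow thymic epithelial cell harms nothing and contributes no cells to the oviduct. So confirm that the treated oviducts are labeled and the untreated ones are blank, and start your four-month chase.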